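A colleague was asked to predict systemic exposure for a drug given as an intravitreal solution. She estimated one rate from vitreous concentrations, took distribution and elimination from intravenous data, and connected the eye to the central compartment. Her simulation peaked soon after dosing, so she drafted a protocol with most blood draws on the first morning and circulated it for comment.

This schedule could miss the peak. An intermediate stage nearly as slow as vitreal elimination can postpone even a rapidly cleared small molecule's maximum from 2 hours to 10–24. Other drugs peak early, and labs disagree, so she should test hers.

Alongside her current simulation, she should run one with a transit compartment, dB/dt = k1·A − k2·B, where k1·A is vitreal outflow and k2·B feeds plasma. She should try k2 from k1/3 to 3·k1, draw blood frequently from hour one through three vitreal half-lives, and then estimate k2 with her independently measured rates locked.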